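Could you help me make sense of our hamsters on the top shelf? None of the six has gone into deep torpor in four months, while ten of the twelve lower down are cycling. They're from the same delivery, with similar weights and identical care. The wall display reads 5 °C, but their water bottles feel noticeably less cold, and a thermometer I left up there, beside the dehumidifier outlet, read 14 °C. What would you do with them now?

I'd move them down beside the others, because the dehumidifier's warm exhaust is almost certainly keeping them out of torpor. Hamsters hibernate much less readily at 14 °C, and the wall display only reports the air at its own sensor. Move them in their own cages with nests and food hoards intact, then disturb them as little as possible. If there's no space, redirect the outlet away from all cages, since the draught and vibration won't help either.

Put loggers at cage height on each shelf for 48 hours to catch the dehumidifier and defrost cycles, aiming for within a degree or two of 5 °C. Check that light levels are similar too. Weigh the six as you move them, and make sure they're eating and drinking over the first few days.

Allow four to eight weeks for torpor to start. The catch is that after about four to five months of short days, hamsters become refractory and their gonads regrow, which suppresses hibernation. If they're males, check the testes during the move. Large testes make hibernation unlikely this season, and I'd then start replacements if you need the numbers. For Syrian replacements of 115–135 g, food shortage can bring onset forward to about a month: give three weeks of cold and short days, then clear hoards and step daily food down to 10, 5 and thereafter 3 g. This needs specific approval, a pilot and daily checks for failed arousal, and only suits studies that tolerate underfeeding.

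Record the six as a separate group with a different temperature history. They aren't valid cold-housed, non-hibernating controls, and any later torpor data should be flagged.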